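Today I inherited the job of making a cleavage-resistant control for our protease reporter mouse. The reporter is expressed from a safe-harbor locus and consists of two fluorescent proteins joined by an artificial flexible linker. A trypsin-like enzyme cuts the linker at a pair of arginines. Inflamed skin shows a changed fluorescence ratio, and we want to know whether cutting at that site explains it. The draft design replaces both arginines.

The signal arises because energy passes between the two fluorescent proteins while they are tethered. Cutting lets them separate and reduces that transfer. Acidity, tissue background and degradation elsewhere in the reporter can also shift the ratio, which is why I need a control.

Replacing two basic residues would worry me in a native protein whose function the animal depends on. There, the extra change can produce a null-like phenotype that hides rescue. I would start with glutamine at the mapped arginine alone and compare the animals with substrate and protease knockouts.

Here the site lies in an artificial linker on an added reporter. No native substrate is being edited, and the mouse needs neither the linker nor its cleavage. I want as little cutting as possible, so the draft design is right.

1. I will replace both arginines with small uncharged residues, keeping the linker length, fluorescent proteins, promoter and locus the same.

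2. I will expose both reporters to the enzyme and confirm by blot that only the original is cut.

3. I will check that the control is bright enough, reaches the same compartment and has a comparable starting ratio.

4. I will make the line and image healthy and inflamed skin from both lines with identical settings, subtracting background measured in mice without a reporter.

5. I will blot those tissues to confirm that the control stays intact in the animal.

If inflammation shifts only the original reporter, and fragments appear alongside that shift, I can attribute the signal to cutting at this site. If the control shifts too, I will look for cutting elsewhere or an optical effect. I can order the double substitution as drawn.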